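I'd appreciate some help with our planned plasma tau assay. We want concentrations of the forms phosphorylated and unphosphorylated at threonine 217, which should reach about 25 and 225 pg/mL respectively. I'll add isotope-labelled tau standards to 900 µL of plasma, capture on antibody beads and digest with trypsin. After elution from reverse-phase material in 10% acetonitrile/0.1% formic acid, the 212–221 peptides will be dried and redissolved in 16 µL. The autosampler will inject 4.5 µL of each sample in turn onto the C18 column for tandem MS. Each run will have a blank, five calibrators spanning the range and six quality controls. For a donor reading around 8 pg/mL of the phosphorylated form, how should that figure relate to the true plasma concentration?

Because samples share an injector and column, a donor at 8 pg/mL could pick up peptide left by the preceding injection. What matters is the concentration gap, and yours is narrow: the highest phosphorylated level is only about three times this donor's. Taking a rough carryover of 0.1–1%, a preceding 25 pg/mL sample would add 0.025–0.25 pg/mL, or about 3% at most. This short, fairly hydrophilic peptide should wash off readily, and a blank placed after the top calibrator would reveal any residue. The more abundant unphosphorylated peptide is 80 Da lighter and is measured separately, so its carryover would not count as phosphorylated signal.

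The labelled standards go in before capture, so they compensate for losses during preparation, for injecting only part of the extract and for ion suppression. Your reading also falls within the calibrated range. With the quality controls passing, the true plasma concentration should be close to 8 pg/mL, within ordinary assay error of roughly 10–20%, and no correction is needed.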